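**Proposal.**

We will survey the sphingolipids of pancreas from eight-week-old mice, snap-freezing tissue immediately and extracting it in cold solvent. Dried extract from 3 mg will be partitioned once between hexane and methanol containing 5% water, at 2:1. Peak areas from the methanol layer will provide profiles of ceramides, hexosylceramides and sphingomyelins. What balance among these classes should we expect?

**Review.** Digestion by pancreatic enzymes is an obvious concern, but immediate freezing and cold extraction should contain it.

I am more troubled that one fraction will speak for the entire tissue. Where targets differ in how easily they are collected, the reluctant ones are underrepresented. Lung toxicologists meet this when damaging fibres yield only modest immune cell counts in a wash, possibly because cells remain trapped in congested tissue.

Your methanol is the wash, and the hexane holds what it misses. Hexosylceramides and sphingomyelins will be collected well, but ceramides divide between the layers much as cholesterol does. Expect a profile falsely poor in ceramide.

The water content largely sets this deficit. Taking anhydrous methanol as the reference, 5% leaves only about two-fifths of the ceramide signal, with no evident protection for shorter chains. Please change to 2%, which leaves about three-quarters, retains the other classes and still removes most triglycerides and cholesteryl esters. Add standards for each class before extraction, including deuterated ceramide, and report amounts corrected against them.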